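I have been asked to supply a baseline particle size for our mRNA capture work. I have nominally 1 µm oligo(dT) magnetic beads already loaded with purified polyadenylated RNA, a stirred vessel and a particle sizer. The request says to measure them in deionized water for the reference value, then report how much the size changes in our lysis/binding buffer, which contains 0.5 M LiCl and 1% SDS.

I cannot assume that water gives me single beads. Charge screening suggests it should, yet loaded beads can reach roughly 3–6 µm there within minutes despite hard stirring, while staying near 1.1 µm in this buffer. RNA probably links them and SDS probably protects them, although neither mechanism is established.

I will probe-sonicate a portion in each liquid, starting at our highest bead concentration, and size both immediately and every five minutes while stirring. The buffer value becomes my baseline once microscopy confirms single beads. I will report water as a separate condition.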